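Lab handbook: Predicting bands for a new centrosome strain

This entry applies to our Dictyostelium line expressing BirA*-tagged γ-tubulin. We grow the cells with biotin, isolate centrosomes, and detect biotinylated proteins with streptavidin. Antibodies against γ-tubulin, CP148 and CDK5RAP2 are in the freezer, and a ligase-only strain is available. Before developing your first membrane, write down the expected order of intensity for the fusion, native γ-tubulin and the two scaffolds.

1. Ask first how well each protein, bait included, takes up biotin from any nearby ligase. Dictyostelium γ-tubulin does so poorly, which outweighs its closeness to the enzyme. Ranking by distance would wrongly put the fusion on top.

2. Predict strong CP148 and CDK5RAP2 bands, a weak fusion band, and little or no native γ-tubulin signal. Give no ratios, since the evidence is qualitative and limited to this organism.

3. Run the ligase-only strain alongside. Naturally biotinylated carboxylases near 77 and 80 kDa persist in centrosome preparations and could be mistaken for the fusion.

4. Slice one wide blot into strips, probe separately with streptavidin and each antibody, and realign them. This distinguishes an absent protein from an unlabeled one.

5. Accept a faint fusion if it reaches the centrosome and labels neighbors above background, because that demonstrates a working ligase.

6. If another expected partner is missing, make it the bait. Weak labeling of itself with strong labeling of its neighbors suggests that it too is a poor substrate.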